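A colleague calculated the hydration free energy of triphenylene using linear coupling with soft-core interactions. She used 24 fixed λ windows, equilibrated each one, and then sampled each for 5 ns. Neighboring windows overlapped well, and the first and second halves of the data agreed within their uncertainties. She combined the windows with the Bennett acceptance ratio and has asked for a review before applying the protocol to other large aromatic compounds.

Keep the protocol and go ahead with the other compounds.

The size of the solute would be a concern if it were being inserted within picoseconds. Water then has too little time to leave the growing molecule, and its late expulsion wastes work. Such switches benefit from enveloping distribution sampling on top of soft-core interactions, with a negative s and a moving energy offset that together open the cavity sooner.

Here, λ stays fixed and each window is equilibrated before nanoseconds of sampling. There is no moving schedule for the water to fall behind. The good overlap and stable estimates also give no sign of an abrupt, poorly sampled transition. Changing the path is unlikely to improve this equilibrium hydration calculation.

She should continue to discard equilibration data, subsample to account for correlation, and sum the Bennett estimates between neighboring windows. She can estimate uncertainty by block bootstrapping. For each new compound, she should repeat the overlap and stability checks, adding windows or sampling time wherever they fail.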